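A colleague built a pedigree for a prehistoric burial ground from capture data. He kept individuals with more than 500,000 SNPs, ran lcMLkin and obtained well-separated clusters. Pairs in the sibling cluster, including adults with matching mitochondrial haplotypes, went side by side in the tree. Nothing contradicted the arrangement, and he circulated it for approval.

The generations need confirming first. An overestimated k0, the proportion of the genome without shared descent, can put parent and child among siblings despite ample SNPs and tidy clusters, and no contradiction need appear.

For every first-degree pair, he should run ancIBD after GLIMPSE imputation and plot windowed mismatch rates. Parent and child share almost everywhere, holding at three quarters of the unrelated mismatch rate. Siblings share about three quarters of the genome, switching among half, three quarters and the full rate. Agreement between these checks overrides k0, while disagreement leaves the type open.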